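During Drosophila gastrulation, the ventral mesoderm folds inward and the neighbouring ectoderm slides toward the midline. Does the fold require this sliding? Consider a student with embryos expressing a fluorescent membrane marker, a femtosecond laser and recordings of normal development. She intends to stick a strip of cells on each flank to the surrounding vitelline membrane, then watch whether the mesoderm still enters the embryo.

Her most consequential choice is the plane of focus. The apical cytoplasm is an inviting target, but a spot only 2–5 μm beneath the tissue surface produces a temporary anchor. It resists, detaches and allows movement to recover. For attachment throughout invagination, she must aim at the interface of epithelium and vitelline membrane, where the laser presumably fuses the two.

Suitable starting conditions are 1,030 nm, 50 MHz and 40 ms exposures, with about 200 mW at the filled back aperture of a 1.1 NA water objective. Each strip should run parallel to the anterior–posterior axis, with the focus adjusted to follow the curved surface.

A brief pilot cannot establish success, because lateral cells scarcely move during initial furrowing. She needs kymographs across both strips for the entire process. Intact strips should allow apical constriction while blocking internalization. If either resumes ventral movement, later invagination cannot show that sliding is dispensable.

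This depth rule comes from experience, without measured failure rates, so attachment must be confirmed in every embryo.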